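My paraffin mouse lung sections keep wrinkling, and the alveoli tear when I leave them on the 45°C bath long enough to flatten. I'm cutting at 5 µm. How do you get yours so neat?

Try lowering the bath to 40 to 42°C and flattening the sections before they reach it. At 45°C, the wax can soften and spread enough to pull alveolar walls apart before the wrinkles disappear. Your 5 µm thickness is fine.

Face the block, chill it on wet ice for 10 to 15 minutes, and cut slowly and steadily with a fresh stretch of blade. Chill it again as soon as the ribbon starts to compress. Float the sections on room temperature water, ease out folds with a fine brush, and transfer them on a plain slide to the warm bath for about 15 to 30 seconds. For stubborn wrinkles, use 10 to 20% ethanol for the first float, keeping it weak because sudden spreading can also tear lung.

Collect on charged slides, drain upright, and dry overnight at 37°C before baking, so that trapped water doesn't disrupt the tissue.

If sections still break up, check the block. A soft or sunken center suggests poor infiltration, which another round of fresh wax under vacuum may rescue. If the alveoli are collapsed throughout, inflate the next lungs through the trachea with fixative at 20 to 25 cm of water pressure.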